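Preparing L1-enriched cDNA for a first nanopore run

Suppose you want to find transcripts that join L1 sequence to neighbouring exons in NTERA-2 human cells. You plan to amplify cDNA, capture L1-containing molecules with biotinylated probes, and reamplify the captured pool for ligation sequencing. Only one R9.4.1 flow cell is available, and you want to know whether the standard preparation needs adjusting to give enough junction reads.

Check how the enrichment is achieved. When Cas9 is used to target repeats in amplified human cDNA, relying on dephosphorylation to suppress background leaves upwards of half the pores engaged with adapter. Those libraries need their 3′ ends sealed with terminal transferase and ddGTP before phosphatase treatment, and a protease digest once cutting is complete.

Here the probes do the selecting before library preparation begins. What reaches the ligation is an ordinary PCR product that has never been dephosphorylated or exposed to Cas9. Adapters are meant to join its existing ends, and sealing those with ddGTP would spoil the library.

Follow the usual amplicon workflow.

1. Bead-purify the post-capture PCR product, and measure its concentration and length.
2. End-repair and dA-tail the amount specified for your kit.
3. Ligate the sequencing adapters.
4. Clean up on beads, washing with Short Fragment Buffer to preserve shorter cDNAs.

No adjustment is called for, so load the captured L1 library on your flow cell at the normal amount.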